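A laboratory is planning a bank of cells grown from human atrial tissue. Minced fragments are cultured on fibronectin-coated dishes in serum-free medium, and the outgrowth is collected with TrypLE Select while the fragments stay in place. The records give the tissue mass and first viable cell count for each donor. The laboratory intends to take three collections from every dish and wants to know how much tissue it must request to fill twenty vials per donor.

Each count arises from cells that left the tissue, gripped the dish and spread across it. The first count reflects a fresh coating. About seven minutes of TrypLE can leave that surface poorly adhesive, probably by removing fibronectin, and there is no serum to replace it. Tripling the first count may therefore greatly overstate the bank, even though the tissue keeps releasing cells.

Build recoating into production. After every collection except the last, gently rinse out the enzyme and cover the dish and fragments with 10 µg/mL fibronectin in saline. Leave for 30 minutes at 37°C, then replace with complete medium.

Measure viable cells per milligram of starting tissue at each harvest under this routine, and calculate:

Tissue required (mg) = cells required ÷ (sum of the three yields per mg).

Without recoating, put only the first yield in the denominator.

Evidence for the loss is limited, and it may depend on the setup. Before fixing the request, divide several donors' tissue by mass among plain refeeding, recoating and medium containing 10 µg/mL fibronectin. Compare yields and second-to-first harvest ratios.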